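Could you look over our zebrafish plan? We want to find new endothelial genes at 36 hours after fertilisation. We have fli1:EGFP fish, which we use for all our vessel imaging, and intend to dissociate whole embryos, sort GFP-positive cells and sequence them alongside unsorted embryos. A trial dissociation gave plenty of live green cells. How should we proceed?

Your line was chosen for imaging, where vessels stand out by shape. It also labels pharyngeal arch mesenchyme and some blood cells, which the sorter will collect. The fly tracheal enhancer breathless has the same weakness: it marks several extra tissues, so subtracting one cannot restore specificity.

Image entire embryos at high gain and list every green tissue. Pilot several gates, comparing sorted cells with whole embryos by qPCR for markers of each. If off-target markers rise as much as endothelial ones, require a second label, such as kdrl:mCherry, and validate the double-positive population likewise.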